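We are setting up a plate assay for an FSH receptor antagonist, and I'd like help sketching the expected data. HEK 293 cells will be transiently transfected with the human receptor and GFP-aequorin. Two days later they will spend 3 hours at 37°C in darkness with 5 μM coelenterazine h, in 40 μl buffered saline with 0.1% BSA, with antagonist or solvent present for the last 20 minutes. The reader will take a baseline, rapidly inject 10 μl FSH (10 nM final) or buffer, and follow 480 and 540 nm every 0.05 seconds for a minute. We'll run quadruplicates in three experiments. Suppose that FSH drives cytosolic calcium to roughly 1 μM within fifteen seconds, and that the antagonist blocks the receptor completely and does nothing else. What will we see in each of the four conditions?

Aequorin loaded with coelenterazine emits light when it binds calcium and passes much of that energy to GFP, so both channels brighten together. Injection can cause a small mechanical calcium blip, but every well receives the same 10 μl, so the buffer wells let you subtract it, and it should be minor beside a rise to 1 μM.

Solvent plus FSH will therefore give a strong flash at both wavelengths, peaking at around fifteen seconds or a little earlier, then fading as calcium falls and aequorin is consumed. Solvent plus buffer, antagonist plus buffer and antagonist plus FSH will all stay near baseline, with at most the same brief injection blip.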